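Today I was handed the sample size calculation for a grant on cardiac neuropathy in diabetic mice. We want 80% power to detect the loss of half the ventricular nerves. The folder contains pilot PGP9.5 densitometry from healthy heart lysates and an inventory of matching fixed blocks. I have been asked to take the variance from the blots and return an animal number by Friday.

I cannot assume that half the nerves means half the band. Myocytes make most cardiac PGP9.5 (UCHL1), even without disease. If nerves supply a quarter, halving them removes only an eighth, which a modest shift in muscle expression could mimic. More mice cannot resolve that ambiguity. The share is itself uncertain without denervated controls.

I will stain the blocks for PGP9.5, troponin T and tyrosine hydroxylase, then measure fiber area outside myocytes per myocardial area in matched fields. That becomes our endpoint, and its between-heart variance goes into my calculation.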